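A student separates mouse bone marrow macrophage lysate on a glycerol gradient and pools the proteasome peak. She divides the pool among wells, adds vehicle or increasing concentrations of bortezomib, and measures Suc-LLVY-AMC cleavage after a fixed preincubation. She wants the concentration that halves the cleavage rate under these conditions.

**1. When would this substrate mislead her?**

It could miss cellular loss of PA28 or LMP7. That question requires blotting for both and, since laboratories report mixed results, checking knockouts in her own preparation.

**2. Does that concern apply here?**

It does not. Every well comes from one pool, so all start with the same proteasome composition, and rate differences reflect the added drug.

**3. How should she proceed?**

She should subtract blanks, divide each rate by the vehicle rate, fit an inhibition curve, and read off the concentration giving 50% activity.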